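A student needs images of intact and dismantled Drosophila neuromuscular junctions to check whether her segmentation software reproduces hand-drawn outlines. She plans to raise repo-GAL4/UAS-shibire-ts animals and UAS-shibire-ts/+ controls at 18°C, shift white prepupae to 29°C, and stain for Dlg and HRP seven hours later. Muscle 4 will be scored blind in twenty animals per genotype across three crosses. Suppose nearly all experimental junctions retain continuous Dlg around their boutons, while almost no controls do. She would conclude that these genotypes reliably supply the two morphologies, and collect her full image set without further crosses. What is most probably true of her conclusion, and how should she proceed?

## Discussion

The conclusion is a narrow one: that two genotypes, handled this way, supply two kinds of image. Postsynaptic Dlg normally becomes diffuse and disappears during early metamorphosis, so its loss in controls after seven hours at 29°C is plausible. Both groups receive the same shift, which rules out temperature alone as the source of the difference.

The more serious possibility is that blocking dynamin in nearly all glia harms the whole animal. Experimental prepupae could stall in development and keep larval junctions simply because they never reach the dismantling stage. That would undermine a claim that glial endocytosis directly dismantles synapses. She makes no such claim, however, and a junction preserved by arrest still provides an intact outline against which software and hand tracing can be compared.

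Could the preserved junctions be too damaged to use? Continuous Dlg around recognizable boutons argues against gross decay, and subtler abnormalities would be seen by both the tracer and the program. Could the controls merely be badly stained? A staining failure is unlikely to follow genotype through three crosses, and HRP identifies the terminal independently of Dlg. Blind scoring limits observer bias, while nearly complete separation with twenty animals per genotype makes chance or one unusual cross a poor explanation.

Her conclusion is therefore very probably correct as stated. She should collect the full image set from the existing material under the same conditions, without further crosses.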